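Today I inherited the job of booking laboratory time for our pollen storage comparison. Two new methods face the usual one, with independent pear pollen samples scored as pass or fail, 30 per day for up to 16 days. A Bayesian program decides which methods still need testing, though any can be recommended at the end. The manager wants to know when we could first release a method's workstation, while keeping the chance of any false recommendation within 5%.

I cannot promise a date until I know when dropping becomes safe. Even with 480 samples and the same final rule, dropping by expected loss can inflate false recommendations, probably because lucky early estimates go uncorrected. I will confirm that the single-stage design has error to spare, then simulate three identical methods with dropping and the total fixed. I will extend the opening stage day by day until at most 5% of runs recommend either new method. That gives my earliest release date. Checking power and then tuning early stopping come afterwards.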